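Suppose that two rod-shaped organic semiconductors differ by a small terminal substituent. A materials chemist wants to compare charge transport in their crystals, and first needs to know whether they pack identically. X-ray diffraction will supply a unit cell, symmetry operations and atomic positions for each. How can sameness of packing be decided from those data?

Part of a periodic structure can match while the remainder differs. Alternate molecules can therefore satisfy XPac's 3-D test, and one double layer of rods can satisfy Mercury's 15-molecule test. It follows that you must examine both the intervening molecules and the stacking. Run XPac, then overlay 20 molecules in Mercury, or 30 if needed to leave the double layer. This is workable for chalcones, but its performance and adequate cluster size need checking for semiconductors. Accept isostructurality only when you see every molecule included in XPac and complete superposition extending beyond that layer.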